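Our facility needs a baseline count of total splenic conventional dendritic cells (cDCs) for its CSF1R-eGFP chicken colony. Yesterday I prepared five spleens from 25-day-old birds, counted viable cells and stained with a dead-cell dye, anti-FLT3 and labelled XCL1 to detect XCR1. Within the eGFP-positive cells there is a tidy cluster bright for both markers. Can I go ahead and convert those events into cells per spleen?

Remove the eGFP gate first. It hides about 20% of splenic cDCs, which express the reporter weakly or not at all yet have just as much surface CSF1R. Plot FLT3 against XCR1 for all live singlets and gate the FLT3-high XCR1-positive cluster. Divide its events by the live singlet events, then multiply by that spleen's viable cell recovery.

Afterwards, view eGFP inside the cluster, where you should see a dim or negative minority. The 20% figure has limited support, so measure each bird's share instead of adjusting your existing numbers.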